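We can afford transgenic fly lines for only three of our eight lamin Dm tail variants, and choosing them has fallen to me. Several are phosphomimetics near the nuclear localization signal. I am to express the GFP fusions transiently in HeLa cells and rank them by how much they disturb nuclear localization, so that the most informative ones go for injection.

Most people would start by transfecting the eight intact proteins and ranking their rims, perhaps using photobleaching to break ties. That could put an important variant near the bottom. In human cells, one Dm phosphomimetic beside the localization signal stays mainly nuclear as long as its CaaX farnesylation motif works. Take that away and it is mostly cytoplasmic, though wild type still reaches the nucleus. The tie-breaker is weak too, given that the intact mutant reportedly moves like wild type in fly cells.

Could I disable CaaX only in variants that already show some cytoplasmic signal? That is a poor guide, since another phosphomimetic is partly cytoplasmic when intact and has no hidden defect. I'll do them all.

1. I'll prepare eighteen constructs, covering wild type and eight variants with working and disabled CaaX, for one HeLa line.

2. At 24 and 48 h, I'll score about 200 cells each for rim signal and distribution. A cell is nuclear or cytoplasmic if that compartment holds at least 75% of the signal, and mixed if neither does. If bright cells vanish by 48 h, I'll treat that score as possibly biased.

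3. Any bleaching will be done separately at the rim, in the nucleoplasm and in the cytoplasm, with comparisons kept within each.

4. For each background, I'll subtract wild type's percentage of cytoplasmic cells from the variant's, at similar expression, and do likewise for mixed cells and rims. Matching controls matter because disabling CaaX alone weakens rim targeting.

5. Variants whose gap shows up only without CaaX, or is far larger there, will be reported as masked and kept in both forms. The others continue as intact proteins. Only those matching wild type twice get listed as having no detected effect.

The flies will have to show whether any masking holds in their own cells. I'll rank each variant by its larger gap and send the top three, requesting both forms and matching controls for any that are masked.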